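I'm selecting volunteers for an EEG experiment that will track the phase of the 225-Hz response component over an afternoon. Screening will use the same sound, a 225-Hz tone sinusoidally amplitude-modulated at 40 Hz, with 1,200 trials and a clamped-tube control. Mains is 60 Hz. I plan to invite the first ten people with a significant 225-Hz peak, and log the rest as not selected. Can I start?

Admitting people on one fixed feature raises the question of who gets left out, because strict rules tend to shed real but untypical cases. Geneticists lose true deletions this way when they let a single normal-looking read veto a call. With modulated tones, the equivalent is a healthy listener whose response is detectable only at a sideband, here 185 or 265 Hz, and who is wrongly called a nonresponder.

That does harm only if the rejects include cases you wanted. Your experiment measures phase at 225 Hz, so it needs a measurable component at exactly that frequency. Sideband-only listeners may well turn up, but finding their responses would not make them eligible, and you are making no claim that they lack phase locking.

Go ahead with the single 225-Hz test, and invite the first ten who pass.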